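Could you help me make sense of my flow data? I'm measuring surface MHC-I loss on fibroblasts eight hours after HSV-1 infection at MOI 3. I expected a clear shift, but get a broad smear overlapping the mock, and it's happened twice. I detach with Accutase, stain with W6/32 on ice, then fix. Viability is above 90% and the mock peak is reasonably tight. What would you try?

My best bet is that eight hours is too early for a clean shift. ICP47 blocks the supply of new MHC-I, but existing surface molecules take hours to disappear. I'd run 8, 12 and 16 hours at MOI 3 and 10, with matched mocks, and co-stain for ICP4 after fixing and permeabilising.

- If ICP4-positive cells lose MHC-I progressively, it is timing, so harvest later.
- If many cells are ICP4-negative and MHC-I-high, infection is uneven. Gate on positive cells, retitre on your fibroblasts, and use MOI 10 in a small volume with regular rocking.
- If an isotype control is brighter on infected cells, background is masking the loss. The viral Fc receptor gE/gI binds mouse IgG poorly, so this matters mainly with rabbit secondaries or human Fc versions of W6/32. Block with human IgG and use directly conjugated mouse antibody.

Gate on live singlets using a fixable dye, and compare medians at similar forward scatter, since infection changes cell size. Collect the floating cells at later harvests too.

If the shift stays small, strip surface MHC-I from mock and infected cells at about four hours with cold pH 3 citrate buffer for one to two minutes, neutralise, and measure recovery four to six hours later. Mock cells should recover much more, exposing the block directly.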